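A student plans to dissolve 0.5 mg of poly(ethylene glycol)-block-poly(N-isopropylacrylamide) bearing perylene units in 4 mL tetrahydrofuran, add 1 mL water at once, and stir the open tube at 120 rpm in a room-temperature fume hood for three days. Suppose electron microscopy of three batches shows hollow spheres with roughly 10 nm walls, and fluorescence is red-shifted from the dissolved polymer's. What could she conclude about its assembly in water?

The sample starts as 80% tetrahydrofuran (THF) by volume, and evaporation is the only step that turns it into an aqueous dispersion. Since THF mixes with water, it is reasonable to wonder whether enough remains to swell the walls and make these mixed-solvent structures.

That would require much of the solvent to survive three days of stirring in an open tube under hood airflow. THF boils at 66 °C, and its vapour pressure at room temperature is roughly seven times that of water. Being miscible does not make it hard to remove: water–THF mixtures deviate strongly from ideality in the direction that favours its escape, so the vapour stays enriched in THF even as the liquid becomes mostly water. The azeotrope lies at the THF-rich end and does not trap solvent in this mixture. With only 4 mL to lose from an ordinary sample tube, she should end up with about 1 mL or somewhat less of essentially aqueous dispersion, a change she can see directly. Any small residue is unlikely to account for the hollow structures.

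She can therefore conclude that the polymer reproducibly assembles into vesicles in water by this solvent-evaporation route. Hollow spheres with walls of roughly 10 nm are consistent with a thin polymer membrane enclosing an aqueous interior, and three batches show that this was not a chance preparation. The likely arrangement has the perylene-bearing poly(N-isopropylacrylamide) segments forming the wall, with hydrated poly(ethylene glycol) facing the water on both sides. Unmodified poly(N-isopropylacrylamide) is water-soluble at room temperature, but the hydrophobic perylene units favour its association.

The red-shifted fluorescence supports this picture, as it is expected when perylene units pack closely and interact through π-stacking or excimer formation. Together, the observations indicate aqueous polymer vesicles with aggregated perylene in their walls.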